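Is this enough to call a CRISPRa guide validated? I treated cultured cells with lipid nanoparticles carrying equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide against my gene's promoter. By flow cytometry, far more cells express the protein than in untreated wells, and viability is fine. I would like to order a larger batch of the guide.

Best answer: Not yet. Excess MS2-p65-HSF1 (MPH) can switch on a promoter without a targeting guide, so an inactive guide could give your result. Start near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), which is over 100 times less MPH than you used. Package the RNAs separately, fix the other two, and vary MPH alone, including zero. At every dose, run a scrambled MS2-loop guide too. Keep the lowest dose that nearly maximises targeting minus scrambled while scrambled stays near untreated. That difference tells you whether to reorder.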